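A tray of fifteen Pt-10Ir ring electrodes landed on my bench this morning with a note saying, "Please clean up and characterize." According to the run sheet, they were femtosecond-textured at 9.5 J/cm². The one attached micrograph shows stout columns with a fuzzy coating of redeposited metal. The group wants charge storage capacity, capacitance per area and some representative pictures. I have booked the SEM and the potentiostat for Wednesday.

Ordinarily I would sonicate for a minute in ethanol, but these columns carry fragile structures that smooth rings lack. Bits measuring up to 5–10 µm could come away with the fuzz. I would then hand over low numbers alongside perfectly healthy-looking pictures.

So I need to borrow a CO₂-snow gun. It should leave the rings about as stable, with more of their performance. I must not write "debris only," because it can dislodge 2–4 µm pieces too.

The SEM has to come first. I will record recognizable columns at 1,000×, 5,000× and 20,000×, secure the rings, spray at roughly 30° to the stage, and find those columns again. The least aggressive setting that removes the fuzz wins. This also checks the fragment sizes, for which evidence is slight.

Three rings will stay uncleaned. They and at least three sprayed ones get 45 cycles in phosphate-buffered saline at 50 mV/s, spanning −0.6 to 0.8 V versus Ag/AgCl. Once images confirm much less change in the sprayed rings, I will report single-cycle ∫|I|dt and Randles capacitance, each per geometric area.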